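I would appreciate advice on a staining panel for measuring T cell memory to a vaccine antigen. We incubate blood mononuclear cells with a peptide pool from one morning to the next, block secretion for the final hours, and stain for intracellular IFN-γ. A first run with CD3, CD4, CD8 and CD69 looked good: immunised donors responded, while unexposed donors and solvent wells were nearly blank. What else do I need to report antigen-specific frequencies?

The detail that matters is the full day of culture. That gives IFN-γ from true responders time to switch on MAIT, γδ and NK cells, and these can outnumber the specific cells among IFN-γ producers. Your blank controls cannot rule this out. Without a peptide response there is no trigger, so the extra signal survives solvent subtraction and looks like memory. The recruited cells express CD69 as well.

The simplest remedy is to stop at about eight hours. If your schedule requires 24, add a viability dye, TCRγδ, Vα7.2 and CD161. Take live CD3+ singlets to leave NK cells behind, discard γδ cells and Vα7.2+CD161-high MAIT cells, and only then split CD4 from CD8. Calculate the IFN-γ+ fraction of each remaining subset and subtract its identically gated solvent control. Expect the larger correction in CD8, where most MAIT cells fall.

The evidence for this effect comes from SARS-CoV-2 spike peptides, and its size with other antigens is uncertain. Run several donors at both durations and backgate the IFN-γ+ events by lineage.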